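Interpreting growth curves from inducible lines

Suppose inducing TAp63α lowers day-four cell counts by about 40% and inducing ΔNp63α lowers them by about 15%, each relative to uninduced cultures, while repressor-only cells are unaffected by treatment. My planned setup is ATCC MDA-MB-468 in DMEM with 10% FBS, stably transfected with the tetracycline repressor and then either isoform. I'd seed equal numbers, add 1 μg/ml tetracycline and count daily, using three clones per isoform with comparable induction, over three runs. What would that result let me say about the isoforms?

Each clone is compared with its own uninduced culture, so differences in baseline growth between clones largely cancel. The repressor-only cells do not respond to tetracycline, which means the reductions can be attributed to the induced proteins.

The main question in ranking the isoforms is whether the TAp63α cells simply express more transgene, or happen to be an unusually sensitive clone. Either could explain a gap between two single clones. Here you have three clones per isoform with comparable induction, so integration site or clonal history would have to favour the same isoform repeatedly. If the pattern holds across clones and runs, that is an unlikely explanation. Show each clone's induced-to-uninduced ratio, averaged over the runs, and use clones as the replicates when comparing isoforms.

Induced cultures would reach about 60% of control numbers with TAp63α and 85% with ΔNp63α, equivalent to roughly 0.7 and 0.2 fewer net doublings over four days. Counts combine division, death and detachment, so they measure net growth, and the daily curves will show when the cultures diverge.

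You could say that, at comparable induction in MDA-MB-468 cells, both isoforms reduce net population growth, and that TAp63α does so more strongly, lowering day-four cell numbers by about 40% against a modest 15% for ΔNp63α.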